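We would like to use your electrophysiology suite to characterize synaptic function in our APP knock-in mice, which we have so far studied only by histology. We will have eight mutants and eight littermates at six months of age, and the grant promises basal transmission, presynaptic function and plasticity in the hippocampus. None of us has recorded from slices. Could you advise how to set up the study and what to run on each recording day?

I'd record Schaffer collateral field potentials in CA1, which addresses all three aims and suits beginners. Practice on spare wild types for three to four weeks, until LTP is reliable. Then record one mouse daily, blinded, with genotypes interleaved and sexes balanced.

- Cut 350 to 400 µm slices, rest them at least an hour, and record at 30 to 32°C.
- For basal transmission, plot EPSP slope against fiber volley amplitude.
- For presynaptic function, give paired pulses 25, 50, 100 and 200 ms apart. An unchanged ratio doesn't exclude altered release, since amyloid may mask an increase by desensitizing AMPA receptors. That mechanism is uncertain, so check with FM1-43 imaging in spare slices before calling release normal.
- For plasticity, record 20 stable minutes at 40% of maximum, deliver theta burst, and follow for an hour.

Aim for two or three slices per mouse, with the mouse as your n. Fix the other hemisphere for histology, since deficits at six months can be subtle.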